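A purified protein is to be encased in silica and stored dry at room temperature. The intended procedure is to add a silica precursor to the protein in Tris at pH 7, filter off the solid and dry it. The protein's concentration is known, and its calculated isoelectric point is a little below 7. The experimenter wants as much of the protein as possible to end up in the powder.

Powder appears only when particles grow large enough to be filtered. Growing silica is negatively charged, so it should gather readily around positive proteins. An acidic or near-neutral protein probably attracts it poorly, even when one domain is basic, and in Tris almost everything can pass through the filter.

Adding positive charge seems the natural remedy, but magnesium can increase the precipitate while leaving most protein uncaptured. Conditions must therefore be judged by a protein balance:

Capture = 1 − (protein mass in supernatant and wash)/(input mass).

The best starting condition is 50 mM glycine at pH 7.4, free of Tris and additives, where capture can be almost complete. That choice rests on limited evidence and an unproven mechanism, so test it against Tris with and without 20 mM calcium chloride, including protein-free blanks.

Add prehydrolysed tetraethyl orthosilicate at 1:50 to 1 mL of protein at 1 mg/mL. Monitor the pH, which glycine holds poorly. After an hour, centrifuge at 14,500 × g, wash with water and assay both liquids. Scale up the condition with the highest capture.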